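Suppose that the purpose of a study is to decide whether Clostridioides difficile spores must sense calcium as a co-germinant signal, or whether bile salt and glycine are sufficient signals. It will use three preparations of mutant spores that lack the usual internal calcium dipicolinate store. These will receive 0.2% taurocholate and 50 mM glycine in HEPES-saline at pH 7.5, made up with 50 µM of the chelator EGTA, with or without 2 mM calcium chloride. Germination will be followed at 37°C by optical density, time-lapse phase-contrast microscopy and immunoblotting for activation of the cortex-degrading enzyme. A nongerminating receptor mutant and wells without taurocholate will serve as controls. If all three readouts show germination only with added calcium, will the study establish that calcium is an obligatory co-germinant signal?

Germination only with added calcium would show that calcium relieves a block in this buffer, so I need to consider what else could create that block. Spores lacking calcium dipicolinate are less refractile, which could hide germination from optical density and phase contrast. The immunoblot doesn't depend on refractility, though, and the calcium arm would show that the readouts work. Calcium might also cause clumping or precipitation that changes optical density, but that wouldn't activate the cortex enzyme, and the receptor mutant and taurocholate-free wells cover nonspecific effects.

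Acidification is another candidate, since EGTA releases protons on binding calcium. At 50 µM it can release only about 0.1 mM, which ordinary HEPES concentrations easily absorb.

The chelator's action on the spores is harder to dismiss. At pH 7.5, EGTA pulls free calcium down to nanomolar levels, so it can do more than remove a dissolved signal. It may strip bound calcium from the spore's outer layers or from proteins that need it for structure or activity. It also binds metals such as zinc and manganese tightly. Adding 2 mM calcium, a fortyfold excess, would both refill stripped sites and occupy the chelator, leaving more of those other metals available. Spores that need only taurocholate and glycine as signals, but whose machinery is disabled by EGTA, would therefore give precisely the proposed result. All three readouts lie at or after activation of the cortex enzyme, so they would fail together under either explanation. Neither control separates the two, and no condition tests these spores without both chelator and added calcium.

So no, I am confident that this result alone would not establish an obligatory calcium signal. I would add a condition with thoroughly washed mutant spores, taurocholate and glycine in EGTA-free buffer, and measure its residual calcium. Germination there, with calcium far below stimulatory levels, would argue that the two signals suffice. Failure would support a calcium requirement, while leaving open whether calcium is sensed or serves as a cofactor.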